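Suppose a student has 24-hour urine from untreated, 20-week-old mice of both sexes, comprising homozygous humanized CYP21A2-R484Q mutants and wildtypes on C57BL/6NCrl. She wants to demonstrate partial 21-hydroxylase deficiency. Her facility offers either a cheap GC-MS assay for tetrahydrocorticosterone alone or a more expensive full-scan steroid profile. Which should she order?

The enzyme block lowers corticosterone and raises progesterone. A visible fall requires a detectable starting level, yet urinary tetrahydrocorticosterone can be undetectable in this line's wildtype males, for unknown reasons. The cheap assay then distinguishes only females.

A rise needs no detectable baseline, and a tetrahydroprogesterone with three extra hydroxyls rises in these mutants in both sexes. She should therefore order the full scan, express that tentatively identified peak as 24-hour output and compare it with same-sex wildtypes, using tetrahydrocorticosterone to corroborate the female result.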